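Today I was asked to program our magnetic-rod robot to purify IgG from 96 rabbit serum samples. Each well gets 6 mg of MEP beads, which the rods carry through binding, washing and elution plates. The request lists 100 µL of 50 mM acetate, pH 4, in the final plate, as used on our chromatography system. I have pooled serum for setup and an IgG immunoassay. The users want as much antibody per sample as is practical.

Each well is a tiny batch elution at 60 mg/mL. A column keeps receiving fresh buffer, but these beads get only one portion, so I expect the listed eluent to leave most IgG on them. More acetate and more volume are likelier remedies than a lower pH.

My starting program will use 300 µL of 0.5 M acetate, pH 4, with ten minutes of mixing. At the resulting 20 mg/mL, release should be near three quarters, against less than a fifth for 50 mM. Staying at 100 µL would forfeit about half even with the stronger buffer. I will watch that the beads really disperse, and add a second elution plate if dilution is acceptable.

Other groups' experience is uneven, so the pooled serum goes first, on a plate spanning 0.05–1 M acetate at both volumes. I will score immunoassayed IgG in the eluate against feed minus unbound minus washes. Since albumin carryover grows with strength, I will also run a gel and program the lowest strength that supplies enough antibody.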